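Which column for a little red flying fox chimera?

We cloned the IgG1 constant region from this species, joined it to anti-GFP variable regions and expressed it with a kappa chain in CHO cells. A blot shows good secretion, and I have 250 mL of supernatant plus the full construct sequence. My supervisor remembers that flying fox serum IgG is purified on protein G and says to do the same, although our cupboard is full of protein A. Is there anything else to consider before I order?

Best answer: Yes, your protein A may well work. Serum can contain several subclasses, and you have made only one. Recombinant IgG1 from the black flying fox purifies on either resin despite the serum preference for protein G. Subclass mixture is the likely explanation, though it is untested. For your species, binding is only a prediction, so check it as follows.

1. Confirm your subclass, and see whether each binding claim you are relying on refers to that subclass or to whole serum.

2. Align your Fc with human IgG1. Mark the residues at the CH2–CH3 junction that touch protein A and protein G in the human structures. If the protein A footprint is largely conserved, try that resin, even with a few substitutions. This tells you more than the serum papers do.

3. Load clarified supernatant below the column's capacity. Wash in 25 mM Tris, 25 mM NaCl, pH 7.4. Elute in 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralise straight away and exchange into PBS.

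4. Run load, flow-through and eluate side by side, allowing for their volumes. Follow the heavy chain, because free light chain in the flow-through can look like failed capture. Move to protein G if substantial intact antibody stays unbound. It is not automatically safer, as it usually needs harsher elution, around pH 2.7.

5. Expect reduced bands near 50 and 25 kDa. The bat heavy chain may run slightly above the human one and the light chain slightly below. The size-exclusion peak should line up with human IgG1.

6. Confirm GFP binding using a secondary you have tested on this construct. Anti-bat reagents vary, so a weaker signal than a human control gives does not by itself mean that the column damaged anything.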